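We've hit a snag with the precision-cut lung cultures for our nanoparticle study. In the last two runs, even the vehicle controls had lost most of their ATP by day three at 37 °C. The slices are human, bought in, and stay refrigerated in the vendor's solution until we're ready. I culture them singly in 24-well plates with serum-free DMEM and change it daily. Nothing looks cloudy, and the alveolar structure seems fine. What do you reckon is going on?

My best bet is injury from cold storage that only shows after rewarming. Slices can keep their architecture while their cells die, because the matrix and agarose hold the shape. Check the time since cutting, including shipping, against the vendor's limit and any successful runs. Also check whether their solution is meant for storage or just transport, and whether the fridge or shipment could have frozen. If it's TiProtec and you must store beyond two weeks, ask to compare a version without its iron chelators, which can lower metabolic activity after that long.

Next is the medium. Plain DMEM can support slices for days, but stressed ones may do better in the vendor's culture medium or DMEM/F12 with insulin, transferrin and selenium. Wash out the storage solution, use about 0.5 mL per well and allow overnight recovery. DMEM with 3.7 g/L bicarbonate also runs alkaline at 5% CO2, so check the pH.

To separate these, culture half the next shipment immediately and hold half as usual, testing both media. Measure ATP after a few hours and on days one and three. If only held slices fail, shorten storage. If only DMEM cultures fail, switch medium.

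Add a live/dead stain, since healthy staining with low ATP could mean poor extraction or intact cells with impaired metabolism. In that case, homogenize the slices and run fresh ATP standards, and trust the ATP if it stays low. If everything fails by both measures, ask for a replacement lot or freshly cut slices before using more nanoparticles.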